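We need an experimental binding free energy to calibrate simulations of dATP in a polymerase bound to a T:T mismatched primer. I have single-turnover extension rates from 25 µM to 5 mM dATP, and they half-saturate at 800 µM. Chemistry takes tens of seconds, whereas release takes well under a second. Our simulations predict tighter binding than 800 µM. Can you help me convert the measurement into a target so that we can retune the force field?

Measure dATP binding independently before retuning anything. Even with fast release, a rate midpoint can overshoot the net Kd, possibly because a loosely bound second nucleotide stimulates incorporation. A tenfold overshoot would shift your target by about 1.4 kcal/mol. How widely this happens is unknown.

Follow enzyme closure by fluorescence while titrating dATP against a dideoxy-blocked complex, starting at a few micromolar. Collect stopped-flow traces with and without the 3′-OH, and fit them alongside your extension data, allowing activation if necessary. Use the resulting normal-primer net Kd in ΔG° = RT ln(Kd/1 M).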